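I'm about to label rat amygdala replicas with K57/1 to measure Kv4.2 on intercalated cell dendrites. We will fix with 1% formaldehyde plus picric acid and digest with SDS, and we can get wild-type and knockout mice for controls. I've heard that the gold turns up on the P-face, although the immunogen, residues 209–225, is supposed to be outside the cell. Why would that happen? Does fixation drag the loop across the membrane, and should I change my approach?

You heard correctly: K57/1 labels the P-face of aldehyde-fixed intercalated neurons in both rat and mouse. The reason is unsettled. Processing might displace the loop, the topology prediction might be mistaken, or the antibody might recognize a cytoplasmic site on Kv4.2 or an associated protein. None of these has been demonstrated. Your knockout cannot choose among them, because removing the channel could abolish the signal in every case.

You can make the measurement without settling the mechanism. Apply K57/1 at 2.5 μg/ml and examine both faces, since searching only the E-face would make a successful labeling look like a failure. Label companion replicas with the antibody against residues 454–469 at 1.6 μg/ml and verify that the distributions agree. In your mice, verify that the wild-type signal disappears in the knockout. Pre-embedding gold on freeze-thawed sections will give you an independent confirmation of the side.

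Keep your fixation, describe the result as Kv4.2-dependent P-face labeling without assigning it a cause, and calculate your dendritic densities from that face.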